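Pharmacologists use inhibitors to learn which enzyme controls a cell's response. Yet blocking one lipid-making enzyme can accomplish little at selective doses, possibly because the culture serum delivers the same lipid. The enzyme then looks less important than it is.

Microbiologists withhold manganese to find genes that bacteria need when it is scarce. A sensitive mutant can grow normally if the medium includes iron, perhaps because its enzymes accept either metal. In both cases, the surroundings seem to replace what was taken away.

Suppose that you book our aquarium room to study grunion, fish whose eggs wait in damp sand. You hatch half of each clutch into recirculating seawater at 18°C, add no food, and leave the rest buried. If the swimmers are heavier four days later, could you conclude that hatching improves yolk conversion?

Your seawater, like the serum or the medium, may supply a substitute, here microbes and debris that only hatchlings can reach. Yolk would get credit for that mass.

Frog larvae can have full guts and produce feces after two unfed days in apparently clean water, while siblings on land remain full of yolk. For grunion this is only a suspicion, so please book a dissecting microscope too. Sample both groups at hatching and at matched ages, scoring yolk, foreign gut contents and feces separately. Claim better conversion only from samples preceding ingestion. If the advantage appears later, report both yolk use and incidental feeding as possible causes.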